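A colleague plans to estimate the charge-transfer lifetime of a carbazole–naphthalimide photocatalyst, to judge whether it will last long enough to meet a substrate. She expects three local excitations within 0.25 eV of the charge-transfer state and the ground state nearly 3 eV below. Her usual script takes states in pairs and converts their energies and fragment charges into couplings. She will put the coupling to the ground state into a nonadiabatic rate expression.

The plan needs one more comparison before it can support a lifetime. When excited states lie this close together, two-state fragment charge difference (FCD) can give a recombination coupling tens of times the multistate value, or even a hundred times, despite a distant ground state. Squared, that moves the lifetime by three or four orders of magnitude, enough to reverse her verdict on the catalyst. Different groups get different results, so she needs to find the size of the effect in this molecule.

She should build the donor-minus-acceptor charge matrix over the ground state and every low-lying excitation, diagonalize it, and sort the eigenvectors into neutral and charge-transfer blocks. After transforming the Hamiltonian and rediagonalizing within each block, she can read the couplings between blocks. She should then repeat this with a few extra states. Matching separation couplings would not settle the matter.

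If the recombination values agree, her script can stay. Otherwise she should proceed with the multistate estimate, without assuming it is the truer one, and compare both lifetimes with the substrate encounter time.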